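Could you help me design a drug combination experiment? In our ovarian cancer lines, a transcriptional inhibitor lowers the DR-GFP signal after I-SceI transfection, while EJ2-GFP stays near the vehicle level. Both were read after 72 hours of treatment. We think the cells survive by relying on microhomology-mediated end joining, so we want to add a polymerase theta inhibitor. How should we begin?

Begin by testing whether that pathway really remains active, because your rationale depends on it. Some drugs make an integrated reporter glow without nuclease, so a flat signal can conceal falling repair. How often this happens is unknown.

1. Treat both reporter lines with drug or vehicle for 72 hours, each with and without I-SceI. If the drug leaves nuclease-free background unchanged, proceed to your combination.

2. If background climbs appreciably beside the induced signal, set that result aside. Switch to non-replicating plasmid reporters linearized beforehand, introducing them with a transfection marker two hours after dosing. Include parallel intact reporters for each treatment.

3. Run flow cytometry at 24 hours and verify that the cell cycle has not shifted. Calculate F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). Percent repair is 100 × F(cut)/F(intact). Your polymerase theta inhibitor should lower the microhomology readout.

4. Compare drug with vehicle. If both pathways fall, reconsider the combination, since your first drug may already suppress the proposed escape route. Treat this as supporting evidence, because plasmids lack native chromatin and replication.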